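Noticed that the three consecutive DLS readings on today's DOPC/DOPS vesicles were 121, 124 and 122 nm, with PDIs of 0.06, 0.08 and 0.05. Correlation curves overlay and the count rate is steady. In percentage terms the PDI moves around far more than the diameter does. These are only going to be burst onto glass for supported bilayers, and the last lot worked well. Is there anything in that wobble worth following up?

No, that wobble is normal, and the vesicles are ready to use. PDI comes from a small curvature term in the fit to the correlation curve, so it is inherently noisier than the diameter, which comes from the initial slope. Variation of 0.02 or 0.03 is routine and only looks large as a percentage because the value is near zero. Record about 122 nm with a PDI of 0.06 and carry on.

Stick with whatever worked for the last lot, since the deposition conditions matter much more:

- Use freshly cleaned, hydrophilic glass, ideally straight after plasma treatment or your usual cleaning.
- Around 0.1 to 0.5 mg/mL lipid for 20 to 30 minutes at room temperature is typical.
- With DOPS, about 2 mM calcium chloride in HEPES or Tris saline helps vesicles rupture on negatively charged glass. Add it just before deposition to limit aggregation, and avoid phosphate buffer.
- Rinse thoroughly while keeping the surface submerged, because even a passing air bubble can strip the bilayer.

For future lots, I'd only investigate if the PDI stayed above about 0.2, the diameter climbed with each run, or a second peak kept appearing.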